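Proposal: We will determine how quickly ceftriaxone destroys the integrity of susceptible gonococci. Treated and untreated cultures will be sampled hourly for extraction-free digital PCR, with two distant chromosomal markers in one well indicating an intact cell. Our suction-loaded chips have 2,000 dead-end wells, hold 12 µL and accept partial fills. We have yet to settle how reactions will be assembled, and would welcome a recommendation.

Review: The open choice determines when the sample's condition gets recorded. Until a structure is shut in its own compartment, anything that disrupts it contributes to the measured effect, whether that is the treatment or the assay's own ingredients.

With conventional assembly in a tube, cells that were whole at sampling could break in the mix, disperse their markers, and be credited to ceftriaxone. The drug would probably appear to act sooner than it does. Untreated controls may not cancel this error, because cells with weakened walls could be more vulnerable, although that needs testing.

PCR reagents are themselves capable of lysing gonococci, so specify cells first, mix second and oil third. An instruction to add cells last and work fast would leave the exposure in place. Dilute each sample in fresh Graver-Wade medium to about 100 cells per microlitre, judging from the untreated culture, and load 2.5 µL. Follow with 8 µL of reagents containing 5 µL of 2x master mix, and seal immediately. Any cell that the reagents then open still registers as one double-positive well. Before starting the time course, validate this procedure against plate counts on a dilution series of untreated cells.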